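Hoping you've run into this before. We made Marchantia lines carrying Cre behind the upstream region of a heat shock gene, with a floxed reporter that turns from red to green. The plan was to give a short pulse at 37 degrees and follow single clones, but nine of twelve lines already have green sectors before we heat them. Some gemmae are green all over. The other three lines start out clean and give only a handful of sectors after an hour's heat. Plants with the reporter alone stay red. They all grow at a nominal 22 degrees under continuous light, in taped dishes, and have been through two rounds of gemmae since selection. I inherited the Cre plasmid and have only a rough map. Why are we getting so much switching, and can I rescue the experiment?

This looks like leaky Cre expression, a known problem with heat shock promoters. A brief leak switches a cell permanently, so green tissue accumulates, and gemmae from it are green throughout. Insertion site and copy number probably explain the differences between lines. Taped dishes under lamps can also run several degrees warm, and a neighbouring enhancer could be driving Cre.

You can probably rescue it with the three clean lines, since a handful of sectors is just what clonal analysis needs. Propagate from entirely red plants, store clean gemmae at 4°C, and drop the other nine. For more sectors, compare 60, 90 and 120 minutes at 37°C. Use a water bath or prewarmed plates, because agar heats slowly in air.

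Put a probe inside a taped dish to check its real temperature, and grow red sibling gemmae at 18 to 20°C with dimmer light and micropore tape. Less switching there implicates growth conditions. Get the whole plasmid sequenced too, looking for a truncated promoter or a nearby 35S. If all three lines eventually leak, rebuild with Cre fused to the glucocorticoid receptor domain, so switching needs both heat and dexamethasone.

For each experiment, image every gemma before heating, exclude any with green cells, and keep unheated siblings to measure how many clones arise on their own.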